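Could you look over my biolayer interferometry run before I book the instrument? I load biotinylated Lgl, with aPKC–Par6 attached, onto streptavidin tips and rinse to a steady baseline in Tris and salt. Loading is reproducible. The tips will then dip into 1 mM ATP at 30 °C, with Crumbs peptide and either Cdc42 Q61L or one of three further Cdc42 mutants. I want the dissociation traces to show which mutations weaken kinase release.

Dipping rinsed complexes straight into ATP is the standard move, but it skips the step Cdc42 seems to control. Isolated aPKC acts mostly nucleotide-free, so ATP alone removes most of it within minutes. Regulators apparently speed ADP departure, so you must put ADP back.

Add a well containing 10 µM ADP, 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4. Try 10–15 minutes there. Work at 16 °C, which may require a coolable instrument. Then dip into the same solution plus 1.4 µM Cdc42, 100 µM GTPγS, 100 µM peptide and only 100 µM ATP, and record for 15 minutes.

Subtract Lgl-only reference tips and normalize to the starting kinase signal. Fit F(t) = P + (1 − P)exp(−kt), with plateau P, and compare k(1 − P) against ATP alone. Include regulators without ATP, since their binding can also shift the trace.

Occupancy is inferred, and these loading conditions and mutant ranking are unvalidated. First confirm that ADP suppresses release by ATP alone and that Q61L plus peptide restores it. If an early plunge remains, extend loading or increase ADP.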